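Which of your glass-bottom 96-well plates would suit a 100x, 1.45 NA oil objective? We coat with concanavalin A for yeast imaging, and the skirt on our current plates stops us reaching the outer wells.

I don't sell plates, but I'd look for a black-walled plate with No. 1.5H glass (170 ± 5 µm) and a low or absent skirt. Start with Greiner's SensoPlate Plus, which is designed for close objective access, and compare the Cellvis high-performance glass and ibidi glass-bottom plates.

The key dimension is the height of the glass underside above the bottom of the skirt. Aim for about 0.5 mm or less, because your objective probably has only around 0.13 mm of working distance and its broad nose hits the rim of a recessed plate. Ask for a drawing and a sample, then carefully test all four corners, checking that the stage insert isn't also obstructing the lens. If nothing clears, use the inner 60 wells.

Buy uncoated glass for concanavalin A. Add about 50 µl per well at 0.25 to 1 mg/ml, enough to cover the bottom, leave it for 15 to 30 minutes and rinse. Let the yeast settle for 10 to 15 minutes, then wash off loose cells, preferably in synthetic medium.

Keep low-skirt plates on a spare lid while coating, since the glass sits close enough to the bench to get scratched.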